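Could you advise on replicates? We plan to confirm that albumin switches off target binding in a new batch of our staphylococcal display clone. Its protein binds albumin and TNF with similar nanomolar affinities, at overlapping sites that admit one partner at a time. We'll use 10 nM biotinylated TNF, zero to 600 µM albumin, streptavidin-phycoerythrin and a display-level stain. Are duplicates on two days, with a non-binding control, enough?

Day-to-day variation in expression is the obvious concern, but your display stain lets you divide that out.

I also paused over the huge excess of one ingredient, since sheer abundance can magnify minor chemistry. Concentrated salt, for instance, can dim some antibody stains of plant cell walls, probably by loosening binding. Concentrated albumin can instead lift a displayed binder's signal and disguise modest competition.

That lift needs target to remain bound, though. Your protein holds albumin tightly and cannot hold both partners, so at hundreds of micromolar almost no TNF will be on it, and the signal should collapse.

Go ahead with duplicates on two days. Subtract background, normalise to display, and look for a fall towards the non-binder.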